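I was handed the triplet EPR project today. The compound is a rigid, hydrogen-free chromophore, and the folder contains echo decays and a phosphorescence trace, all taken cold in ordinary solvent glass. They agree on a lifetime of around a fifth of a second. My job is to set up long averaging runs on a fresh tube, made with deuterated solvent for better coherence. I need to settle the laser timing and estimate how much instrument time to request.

My first impulse is to copy the lifetime from the folder. But both measurements were made in protonated glass, so their agreement does not vouch for this tube.

Could the solvent matter with no hydrogens on the molecule? Rates add: 1/τ = k_intrinsic + k_matrix. My total is about 5 s⁻¹, so losing a matrix contribution near 1 s⁻¹ would show. I could ignore it if rapid intrinsic decay or thermal return to the excited singlet dominated, but nothing here is fast.

I will therefore pencil in 1.3 to 1.4 times the old lifetime, taking 0.28 s as my working value. Allowing a fraction r = 0.01 to survive between flashes, f ≤ 1/[τ ln(1/r)] gives about 0.77 Hz. The old lifetime would have suggested nearly 1.1 Hz, which could leave almost four times the carryover I intend. I should request about 40% more averaging time.

The multiplier has little evidence behind it, so the essential job is a fresh lifetime. I will run at 0.4 Hz and step the delay after the flash out to 1.5 s, which covers five expected lifetimes. The early change reflects loss of spin polarization and needs its own fit component. I want the slow decay of the thermalized, absorptive signal, and I can call that the lifetime only if spin–lattice relaxation is much faster.

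With that value I will reset the laser, then repeat at half the rate. If the signal per shot or the fitted lifetime changes, I will slow down and check again.

Should the lifetime come out longer, weaker energy transfer to C–D vibrations would be a plausible but unproven explanation. Oxygen or glass quality could differ too. Before claiming an isotope effect, I would need identically prepared tubes and Δk = 1/τ_H − 1/τ_D. Either way, I will label every lifetime with its matrix and isotopic composition, and use matching glass for any phosphorescence check.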